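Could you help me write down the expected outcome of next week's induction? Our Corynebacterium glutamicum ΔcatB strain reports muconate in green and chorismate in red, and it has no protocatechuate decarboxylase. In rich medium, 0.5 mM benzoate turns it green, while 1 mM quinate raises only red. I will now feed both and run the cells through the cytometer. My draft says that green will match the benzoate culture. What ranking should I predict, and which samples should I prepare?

Predict this order for green: no addition ≈ quinate < benzoate < benzoate plus quinate. Although quinate cannot become muconate here, it can amplify the response to benzoate. Your quinate-only culture cannot reveal that, because it has no benzoate response to amplify.

Confirm that your doses leave the sensors unsaturated. Then grow all four conditions side by side in biological replicates, recording growth and both colors. From mean green fluorescence, calculate E = (F_both − F_quinate)/(F_benzoate − F_none). Independence gives 1, and an excess beyond replicate scatter indicates enhancement. Titrate quinate downward too, but expect even 0.1 mM to matter.

Repeat the four conditions with the green sensor alone, where the boost should persist, and in a ΔqsuB derivative, where it should disappear. QsuB diverts quinate carbon to protocatechuate, in the same β-ketoadipate pathway that benzoate enters through catechol. Recalibrate both colors in that mutant, since its red response to quinate should rise.

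This prediction rests on limited fluorescence evidence, so measure the size yourself and use HPLC before claiming extra muconate.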